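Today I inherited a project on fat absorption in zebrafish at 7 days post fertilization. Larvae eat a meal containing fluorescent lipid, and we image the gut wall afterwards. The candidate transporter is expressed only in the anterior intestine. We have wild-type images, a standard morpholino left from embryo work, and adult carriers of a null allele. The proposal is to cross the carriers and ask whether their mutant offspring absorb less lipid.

A quick negative result from adding the spare morpholino to the water would wrongly suggest that this transporter does nothing. I would have no grounds to believe that the oligo had entered the relevant cells.

It is easy to overlook soaking when the target lies in the specialized mid-intestinal enterocytes. Their pinocytosis admits enough plain oligo for partial knockdown, using 20 µM from a day before the meal onward. Our transporter sits in the anterior intestine, outside that uptake segment, so there is no such shortcut to miss here. The proposed cross is appropriate, and a null allele will not fade with age as an egg injection does.

I will cross the carriers, raise the offspring together and give the labelled meal on day 7. I will image the anterior gut wall at fixed settings, measure background-corrected fluorescence, and genotype afterwards so that scoring stays blind. Then I will compare homozygous mutants with wild-type siblings across several clutches, checking that gut development, food intake and transit are comparable before attributing any difference to absorption.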